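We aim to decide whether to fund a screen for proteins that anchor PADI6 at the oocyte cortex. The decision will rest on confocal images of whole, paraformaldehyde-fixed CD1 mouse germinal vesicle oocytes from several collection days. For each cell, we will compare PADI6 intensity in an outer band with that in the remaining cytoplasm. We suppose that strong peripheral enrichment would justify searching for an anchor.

**Eligible images.** The main analysis will use only oocytes stained on the day of fixation, with one hour in primary at room temperature. Saving collections to stain together is unsuitable, because either overnight storage beforehand or overnight primary incubation can give PADI6 a false cortical ring. We could end up seeking an anchor for an artifact.

**Measurement.** After background subtraction, we will divide mean outer-band intensity by mean interior intensity in an equatorial plane, excluding the nucleus. Ratios will be summarized per mouse.

**Timing control.** Since laboratories disagree in their results, one fixed collection will supply prompt, buffer-held and overnight-primary groups for imaging under identical conditions. Enrichment found only in the two overnight groups will be attributed to handling.

**Confirmation.** Enrichment after prompt staining will be examined in cryosections, whose cut faces expose the interior. Their ratios will be kept separate, because processing differences may also influence the pattern.

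**Decision.** We will fund the screen only if both promptly stained whole mounts and sections show cortical enrichment.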